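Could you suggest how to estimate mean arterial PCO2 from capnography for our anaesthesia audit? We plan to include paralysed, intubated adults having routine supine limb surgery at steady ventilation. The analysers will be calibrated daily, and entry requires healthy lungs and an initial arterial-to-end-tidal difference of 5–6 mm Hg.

Daily calibration takes care of analyser drift. You are, though, inferring a source's value from briefly collected samples, and a constant correction can fail if their shortfall varies with how far they have equilibrated. That probably contributes in ARDS, where the gap doesn't behave as fixed dead-space dilution. There, in non-severe disease, a 10-second inspiratory hold and 4-second expiration improve both bias and scatter, reading 1–2 mm Hg above arterial with a standard deviation near 3.

To beat a constant, however, the hold has to reduce scatter, and under routine anaesthesia it improves only bias. Your entry rule ensures a typical gradient, for which simple addition does about as well. Record ordinary end-tidal PCO2 during steady ventilation, add 5–6 mm Hg, and average across patients.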